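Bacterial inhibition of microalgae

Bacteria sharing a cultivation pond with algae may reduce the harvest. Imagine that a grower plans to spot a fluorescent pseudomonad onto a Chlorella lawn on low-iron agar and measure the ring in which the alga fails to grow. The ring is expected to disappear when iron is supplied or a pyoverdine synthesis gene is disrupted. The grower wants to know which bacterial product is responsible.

The deciding experiment is to apply the suspected product in pure form, at the concentration the bacterium supplies. Gene disruption and iron supplementation cannot replace it, because both suppress the same pathway. With Pseudomonas putida W15Oct28 and susceptible P. aeruginosa on iron-poor minimal medium, both eliminate inhibition that pyoverdine alone does not explain, probably because a second antimicrobial relies on the pathway. An alga may well be simply deprived of iron, but that precedent makes a check worthwhile.

Capture pyoverdine from filtered, iron-poor culture supernatant on methanol-activated, water-rinsed C18. After a water wash, elute with 70% acetonitrile, evaporate the solvent and confirm purity by HPLC. Place it on the same algal lawn, both by itself and next to the mutant, with solvent and iron-loaded controls. A full ring from pyoverdine by itself, lost on iron loading, establishes sequestration. Otherwise, fractionate parent and mutant cultures side by side and assay all fractions, including the most hydrophobic.

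Pending that evidence, the grower should describe the inhibition as requiring the gene and low iron, and name no product.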